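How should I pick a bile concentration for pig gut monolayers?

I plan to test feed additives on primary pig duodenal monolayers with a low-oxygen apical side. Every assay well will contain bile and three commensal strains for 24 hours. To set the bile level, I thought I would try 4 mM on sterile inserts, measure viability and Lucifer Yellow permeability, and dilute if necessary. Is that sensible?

Best answer: Your sterile screen could reject a dose that works. In low-oxygen human duodenal co-cultures, 4 mM bile alone kills most cells and commensals alone break the barrier, yet together they leave it intact, possibly because the bacteria ease cellular stress.

Pig cells need their own check. Run 0 and 4 mM bile, each with and without your strains, in triplicate on one low-oxygen plate, adding bile and bacteria together. Read live/dead staining and permeability at 24 hours. If the combined wells match those with neither, keep 4 mM, even if each ingredient fails alone.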